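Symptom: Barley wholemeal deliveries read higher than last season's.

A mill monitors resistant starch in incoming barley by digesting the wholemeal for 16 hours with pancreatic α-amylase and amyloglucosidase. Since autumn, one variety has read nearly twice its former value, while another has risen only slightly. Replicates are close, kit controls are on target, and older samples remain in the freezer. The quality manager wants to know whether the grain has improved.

Reassay the frozen and current samples together with a single lot of pancreatic α-amylase. Mill them identically, use at least three biological replicates, and express results on dry weight. If the seasonal gap disappears, the original figures are no evidence of better grain.

The reason is that, in wheat wholemeal, lots with equal labelled activity can give readings about twofold apart while kit controls and purified starch hardly change. Some flours move much more than others. The evidence is narrow and does not cover barley, so use these checks to learn whether it applies to yours.

1. Trace the lot number on each enzyme bottle. Treat results with no recorded lot as not directly comparable, and reserve enough enzyme to finish the investigation.
2. If the old enzyme survives, test both lots on identical flours over several runs, holding all other reagents constant. For each flour and run, take ln(new result / old result). With mean m and standard deviation s over n runs, the lot factor is exp(m). Its 95% limits are exp(m ± t × s/√n), where t has n − 1 degrees of freedom.
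3. Use a common correction only if the factors agree across flours. If they differ, or the old enzyme is gone, rely on retained samples measured together.
4. Before announcing any fold improvement, repeat that comparison with a second lot. Unequal shifts can change a ratio even when both flours share a run. Report conflicting lots separately and limit the claim to what both show.
5. To locate a discrepancy, purify starch from the same grain and digest it with both lots. Agreement for starch but not wholemeal implicates the flour matrix. It does not reveal which lot is accurate, and the starch figure cannot stand in for the flour.

To catch future shifts, put stored aliquots of normal and high-amylose reference wholemeals beside the kit controls in every run.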